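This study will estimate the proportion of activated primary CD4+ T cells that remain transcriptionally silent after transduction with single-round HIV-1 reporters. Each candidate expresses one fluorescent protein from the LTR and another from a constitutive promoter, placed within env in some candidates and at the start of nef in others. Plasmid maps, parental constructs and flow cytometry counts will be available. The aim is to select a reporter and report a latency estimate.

Some candidates carry their cassette between the tat/rev coding exons, which can lower Tat and Rev and inflate latency. The primary estimate will therefore use a cassette downstream of both second exons. We accept the loss of Nef, whose effect in primary cells is uncertain.

Because evidence on placement is limited and conflicting, every candidate will be checked against its parent after parallel transfection. RT-qPCR will measure combined and separate tat and rev transcripts, normalized to gag. Low expression with weak PMA/ionomycin induction will flag a suspected defect, to be examined by providing Tat and Rev individually. Responses to activators combined with histone deacetylase inhibitors will not count as validation, since these can mask Tat deficiency.

We will calculate latent fraction as 1 − (double-positive cells / all constitutive-marker-positive cells). This value decreases with inoculum, making single-dose comparisons unreliable. Each reporter will be titrated, and comparisons will use Deming regression against total infection, restricted to overlapping ranges. Sampling will extend through day nine to distinguish delayed expression from sustained silence.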